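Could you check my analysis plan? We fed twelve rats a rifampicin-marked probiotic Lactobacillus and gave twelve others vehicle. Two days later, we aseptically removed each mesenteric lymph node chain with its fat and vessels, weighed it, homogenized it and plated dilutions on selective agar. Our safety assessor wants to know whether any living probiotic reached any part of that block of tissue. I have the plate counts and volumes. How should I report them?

Your plates answer the assessor's question, so analyze them in the standard way.

Node counts mislead when they are taken as proof of entry into lymphoid tissue, because organisms lodged in the capsule or adjoining lymphatics also form colonies. That claim would need stained sections. Your endpoint covers the whole block, so a living cell in an attached vessel is a true positive.

1. Confirm that representative colonies are your strain, and check that it is absent from the vehicle plates.
2. Calculate colony-forming units per block as colonies × dilution factor × total homogenate volume ÷ volume plated. Divide by tissue weight for a value per gram.
3. Work out the detection limit by putting one colony into that formula for the least diluted sample. Report blank plates as below this limit.
4. Give each rat's value and the proportion of positive rats in each group.

Describe the outcome as viable probiotic recovered from mesenteric nodes and associated tissue on day two. You do not need extra animals or microscopy.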